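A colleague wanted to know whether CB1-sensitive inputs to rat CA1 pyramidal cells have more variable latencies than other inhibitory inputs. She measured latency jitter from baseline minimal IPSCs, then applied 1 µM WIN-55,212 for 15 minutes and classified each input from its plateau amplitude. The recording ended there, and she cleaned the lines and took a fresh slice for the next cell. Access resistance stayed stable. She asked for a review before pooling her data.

Her protocol is appropriate, and she can proceed with the comparison.

Long WIN applications cause trouble when something must be measured afterward on a recovered synapse. The drug is lipophilic and leaves slices slowly, so a later modulator would be tested against lingering suppression. That situation can call for 1 µM for only 2 minutes, at 10-12 ml/min and 32 °C, followed by about 5 minutes of plain wash and a check that the amplitude has returned.

Here, nothing follows WIN. Jitter was measured before the drug arrived, and no exposed slice was reused, so slow washout cannot affect the result. Shortening the application would only give her a smaller effect and fewer sweeps from which to judge it.

She should average the plateau sweeps with failures included, compare that mean with baseline windows of the same duration, and apply one classification rule to every input. After the ordinary check for baseline drift, she can compare jitter between the two groups. The 15-minute application can stay in future experiments of this design.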